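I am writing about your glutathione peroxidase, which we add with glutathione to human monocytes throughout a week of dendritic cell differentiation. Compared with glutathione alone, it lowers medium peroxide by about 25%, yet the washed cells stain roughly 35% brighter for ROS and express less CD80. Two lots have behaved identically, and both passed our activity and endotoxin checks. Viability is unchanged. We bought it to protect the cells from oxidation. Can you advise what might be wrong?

Your checks suggest the enzyme is working, but sustained peroxide removal can impair dendritic cell maturation.

- Most likely, the cells respond by making more oxidants themselves, which could explain both results. Catalase can raise intracellular ROS staining, though this is less certain for glutathione peroxidase. Culture both groups with and without the mitochondrial antioxidant MitoQ, titrating from 20 nM and checking viability. Dimmer staining with restored CD80 would implicate intracellular oxidants. Also compare the full week with the final 24 hours, including an inactivated enzyme control. If only prolonged active treatment changes the cells, shorten the exposure or lower the dose.
- The reaction also consumes reduced glutathione and generates the oxidised form. Measure both in spent medium and test matching oxidised glutathione alone. If that reproduces the effect, refresh the medium daily.
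- Brighter staining may reflect dye handling or autofluorescence, so include unstained cells and confirm with the intracellular glutathione ratio.

For now, we suggest adding the enzyme only around the oxidative challenge, as routine differentiation does not require it.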